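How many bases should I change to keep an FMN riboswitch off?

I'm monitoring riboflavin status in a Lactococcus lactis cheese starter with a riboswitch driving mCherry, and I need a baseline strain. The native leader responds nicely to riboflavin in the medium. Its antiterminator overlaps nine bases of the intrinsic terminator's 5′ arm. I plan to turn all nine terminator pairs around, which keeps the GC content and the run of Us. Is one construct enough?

I wouldn't rely on it, because your baseline could end up bright. A perfectly complementary hairpin can terminate poorly after about four pairs are turned around at its loop end. That number has thin support, from one terminator in another species, so measure your own tolerance.

Make a ladder from each end of the overlap, turning one additional pair per construct. Concentrate on the early rungs, as two or three changes may be all you can use.

Then clone every rung and the native leader again, omitting the aptamer and the antiterminator's upstream arm. These reveal whether each terminator still functions. Calculate their leak as (F − B)/(C − B), with F for the shortened reporter, B for plain cells and C for an equivalent reporter with no terminator. Reject any whose leak is clearly above native, given your replicates and response range.

Grow the full versions at low and high riboflavin, and choose the least altered survivor that is dim in both. If there isn't one, target the antiterminator's upstream arm while sparing the aptamer.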